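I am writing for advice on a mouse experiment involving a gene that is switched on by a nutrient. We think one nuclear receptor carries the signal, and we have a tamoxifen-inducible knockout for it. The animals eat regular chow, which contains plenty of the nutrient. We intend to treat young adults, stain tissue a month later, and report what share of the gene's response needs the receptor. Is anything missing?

Your mice are eating the ligand while their receptor still works. The target will therefore be on before deletion, and its expression may last for weeks, making you underestimate the receptor's role. An extra month is no guarantee against this, so change the order of events.

First establish in normal mice that removing the nutrient lowers the target and refeeding restores it. This check matters because the approach has had little testing across genes. If the nutrient is stored in the body, withdrawal may have to begin with the pregnant mothers.

Next, keep knockouts and Cre-negative littermates on the deficient diet, monitoring their health. Give both tamoxifen while expression is low, and confirm deletion. Then return the nutrient, leaving some of each genotype without it. Refeeding is essential, because depleted controls offer almost no signal to compare against.

Collect when refed controls match continuously supplemented animals. With induction defined as refed minus depleted staining, the share you want is 1 − (knockout induction / control induction). It describes switching the gene on, and maintenance may follow different rules.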